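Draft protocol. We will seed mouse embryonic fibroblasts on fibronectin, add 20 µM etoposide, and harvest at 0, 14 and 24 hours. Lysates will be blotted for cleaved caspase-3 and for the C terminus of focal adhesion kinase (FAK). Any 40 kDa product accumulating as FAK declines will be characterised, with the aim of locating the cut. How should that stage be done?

Comments. The word "product" assigns an origin to something known only by its mobility and one antibody. Distinct species can coincide on such measures, and the familiar candidate then gets the credit. On a sizing column, for instance, a six-subunit protein can emerge where four subunits are expected and seem to confirm a published structure.

Your familiar candidate is a caspase fragment, and you risk mapping a cut for a protein that was made short. In these cells, DNA damage induces FAK-related non-kinase (FRNK), a 40 kDa protein with FAK's C-terminal sequence, while FAK is lost independently. Opposing band changes and active caspases cannot establish cleavage. Proceed as follows.

1. Treat cells whose FAK allele is disrupted upstream of the intact FRNK transcription unit. A band induced there is no FAK fragment.
2. Add QVD-OPh to wild-type cells and verify caspase inhibition. Expect FRNK to persist.
3. Run RT-PCR for FRNK's unique noncoding first exon, which should rise, and a FAK-only region, which should not.
4. Build cleavage-site mutants only for a band that requires full-length FAK.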